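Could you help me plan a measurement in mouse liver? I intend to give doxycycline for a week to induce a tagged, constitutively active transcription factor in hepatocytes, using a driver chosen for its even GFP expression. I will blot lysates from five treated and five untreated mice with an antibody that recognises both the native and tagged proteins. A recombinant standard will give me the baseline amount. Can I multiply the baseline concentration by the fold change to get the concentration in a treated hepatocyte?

Only if the hepatocytes rise together, and GFP can't tell you that. In adult female fly fat body, a driver that gives even GFP produces strong nuclear accumulation of activated AOP, a transcription factor, in only about a quarter of cells. My bet is that those cells differ in how they make or handle the protein. Your liver may be patchy too, and a lysate would average that away.

1. Fix a piece of every liver you blot, including the untreated ones.
2. Immunostain sections for the factor itself, with DAPI and a cell boundary marker, and image them at identical settings. This is the step that matters most.
3. Find cells by their DAPI signal so that faint ones are counted. Record background-subtracted nuclear and whole-cell intensities for each hepatocyte.
4. Overlay the treated and untreated distributions. If the whole population shifts together, your multiplication is reasonable.
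5. If only some cells shift, count the fraction, f, above a cutoff set from untreated liver. Move the cutoff to see how stable f is.
6. As a first try, turn the blot ratio B into a responder ratio with R = [B − (1 − f)r]/f, where r is the other cells' level relative to baseline. This assumes similar cell sizes and starting levels. Supposing B = 4, f = 0.3 and r = 1, you would get R = 11.
7. Compare R with the responders' whole-cell intensity relative to untreated cells, since nuclear brightness need not track total protein. Overlooked induction in faint cells inflates R, while unresponsive cell types in the lysate pull it down.

If the two agree, multiply the baseline concentration by R and report it for responders only. If they don't, report a liver average alongside f and the intensity distribution.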